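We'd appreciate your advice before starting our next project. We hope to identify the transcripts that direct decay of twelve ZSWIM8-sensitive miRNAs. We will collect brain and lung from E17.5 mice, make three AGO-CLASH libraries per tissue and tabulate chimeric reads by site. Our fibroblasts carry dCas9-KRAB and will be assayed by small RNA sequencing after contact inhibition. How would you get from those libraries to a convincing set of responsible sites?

A quick list of your most abundant chimeras could omit real triggers and fill the screen with sites that fail. Even among conserved, well-paired sites, counts from these tissues are weak predictors of degradation in fibroblasts. Keep sparsely covered sites eligible throughout.

1. Enrich with biotinylated probes to get substantially more chimeras for your twelve miRNAs. Include several miRNAs with established triggers active in your cells.

2. Keep perfect seed matches in UTRs or noncoding RNAs. Permit no more than seven mismatches in a row after the seed, and demand a run of six or more base pairs in the miRNA's final 13 nucleotides. Vertebrate phyloP must be positive for both paired segments. You will lose any triggers with little 3′ pairing, a class known from flies.

3. Compute each site's minimum free energy with only the miRNA's 3′ region. Pick the three most negative per miRNA among transcripts your fibroblasts express. This is a usable default that hasn't been shown to beat other choices.

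4. Labs get different results on the value of counts, so examine your controls, such as Cyrano for miR-7, ideally in an extra fibroblast library. Note their count and energy ranks before and after filtering. This only tells you what recovers them, and filters built around known triggers will look unduly good. Stay with energy if it alone works. Add counts if they work, keeping rare, well-paired sites. Should both fail, reconsider your depth, cell type and filters.

5. Silence each candidate with two separate guides. Both must increase the miRNA without increasing its passenger strand. Budget for mostly negative results, with many of the twelve yielding no trigger.

6. For each hit, remove about 100–300 base pairs around the site and measure the miRNA in the presence and absence of ZSWIM8. Losing the main trigger should increase the miRNA and narrow the gap between those conditions. If degradation remains, delete further candidates in that same line, since a strong trigger can fully conceal a weaker one.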